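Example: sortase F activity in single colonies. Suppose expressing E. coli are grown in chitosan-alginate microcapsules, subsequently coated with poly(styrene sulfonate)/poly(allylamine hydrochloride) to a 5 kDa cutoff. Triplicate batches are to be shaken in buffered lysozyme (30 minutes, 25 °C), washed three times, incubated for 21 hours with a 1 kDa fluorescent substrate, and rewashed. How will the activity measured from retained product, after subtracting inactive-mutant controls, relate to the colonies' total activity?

The step I'd look at hardest is lysis, because the wall has already been tightened by then. Lysozyme is about 14 kDa, nearly three times your 5 kDa cutoff, so a coating that retains sortase will also keep lysozyme out. Lysozyme is also strongly cationic at ordinary pH, so it will tend to stick to exposed poly(styrene sulfonate) or alginate. Cutoffs aren't perfectly sharp, but a trickle wouldn't be enough: the E. coli outer membrane shields the peptidoglycan, and you list no EDTA or detergent to open it. The three washes then remove the free lysozyme, so the long incubation offers little chance to catch up.

Could the substrate reach the enzyme anyway? At 1 kDa it should cross the capsule wall, but it is above the roughly 600 Da limit of the general porins, and it would also have to cross the inner membrane to reach cytoplasmic sortase. Chitosan and poly(allylamine) can damage membranes, and some cells will lyse during 21 hours in buffer. However, those polymers are mostly complexed at the capsule surface, so I'd expect only a small, variable share of the enzyme to be exposed.

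The charged layers may also bind fluorescent substrate. Your inactive mutant should account for that reasonably well, but subtracting background cannot restore signal from enzyme that never met its substrate.

The measured activity will therefore fall far below the colonies' total, probably close to the inactive controls, and what remains will mostly reflect incidental leakage from cells. Triplicates could agree well and still share this bias. I'd lyse with a small-molecule detergent reagent whose monomers can cross the wall, checking that the coating and sortase tolerate it, or use freeze-thaw if the capsules survive it. Confirm protein release, for instance by seeing a cytoplasmic fluorescent protein spread through the capsule, and compare activity with an equivalent number of mechanically lysed cells.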